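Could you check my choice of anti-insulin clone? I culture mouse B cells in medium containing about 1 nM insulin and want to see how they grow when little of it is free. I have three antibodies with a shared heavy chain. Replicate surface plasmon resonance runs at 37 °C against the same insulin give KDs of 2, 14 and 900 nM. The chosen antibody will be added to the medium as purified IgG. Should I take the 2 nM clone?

Your antibody will work as soluble IgG, the form you measured. Those affinities can mislead when an antibody becomes a membrane B cell receptor, but yours will bind insulin in the medium, so take the 2 nM clone. With antibody in large excess, the free fraction of insulin is approximately KD/(KD + concentration of binding sites). Adding 100 nM IgG supplies 200 nM sites and should leave about 1% free. Let the medium equilibrate before adding cells, and run an isotype control at the same concentration.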